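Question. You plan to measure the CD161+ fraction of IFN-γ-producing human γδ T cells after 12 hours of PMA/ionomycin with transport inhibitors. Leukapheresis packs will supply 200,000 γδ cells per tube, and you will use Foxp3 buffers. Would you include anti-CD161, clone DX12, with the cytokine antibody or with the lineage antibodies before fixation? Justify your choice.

Model answer. The scarcity of γδ cells is the obvious concern, but 200,000 per tube is ample. More important is that cells are assigned an identity only after being strongly perturbed. Perturbed cells may stop displaying their identifying signal and so escape the count. Sensory neurons overloaded with a gene vector, for example, can lose the counterstain used to find them, making delivery look poorer than it was.

Here, responders that lost surface CD161 would be called negative, lowering the fraction. This happens in CD8+ T cells, apparently through internalization, and DX12 recovers at least some signal after permeabilization. For γδ cells it remains a suspicion.

I would therefore favour adding DX12 with anti-IFN-γ in permeabilization buffer, for 30 minutes at 4°C. First I would try both orders on stimulated and unstimulated cells from a few donors. They should agree in unstimulated cells, and later staining should bring the stimulated CD161+ frequency closer to that baseline. If so, I would adopt it and report combined surface and intracellular CD161.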